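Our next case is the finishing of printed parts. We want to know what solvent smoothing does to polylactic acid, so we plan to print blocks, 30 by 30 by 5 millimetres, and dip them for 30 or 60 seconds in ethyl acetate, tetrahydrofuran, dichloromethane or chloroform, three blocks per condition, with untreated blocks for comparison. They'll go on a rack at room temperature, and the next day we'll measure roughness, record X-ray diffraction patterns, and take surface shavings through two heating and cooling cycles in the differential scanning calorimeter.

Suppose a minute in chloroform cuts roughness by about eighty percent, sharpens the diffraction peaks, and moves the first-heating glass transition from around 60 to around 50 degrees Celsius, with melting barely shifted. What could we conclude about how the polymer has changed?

If you ended up wrongly reporting that chloroform had degraded the polymer, the step to revisit would be the overnight drying. Untreated blocks never absorb solvent, so they cannot show whether drying was complete. Chloroform swells polylactic acid, then escapes very slowly as the surface hardens, and your shavings come from exactly that layer.

As a rough estimate, one or two percent of retained solvent could lower the glass transition by ten degrees, and that much is likely after a day on a rack. Melting would barely move, since solvent is excluded from the crystals and partly escapes during heating. Chain scission would instead require a drastic fall in molecular weight, which is implausible after a minute in chloroform.

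You could conclude that the surface is smoother and probably more crystalline, because solvent-mobilised chains can order. The lower glass transition most likely reflects plasticisation by residual chloroform, so it does not establish a lasting change in the chains. Check the second heating, using vented pans: I expect the transition to return towards the untreated second-heating value. Confirm with thermogravimetry or headspace gas chromatography, and repeat on shavings vacuum-dried to constant mass below the glass transition.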